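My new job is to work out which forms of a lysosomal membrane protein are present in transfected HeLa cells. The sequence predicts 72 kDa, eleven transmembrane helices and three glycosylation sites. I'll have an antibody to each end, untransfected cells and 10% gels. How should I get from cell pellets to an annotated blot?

Whatever I choose, I must pull a molecule out of the surroundings that keep it stable before I can see it. Treatment strong enough for that may also alter it, and I'd then catalogue my own products. DNA footprinters meet this when chemistry intended for guanine and adenine also cuts at a modified thymine substitute. Nobody knows why, but the extra bands look like ordinary ones.

For me the risky treatment is unfolding, and the vulnerable parts are those eleven helices. Direct SDS extraction with heat, even 65°C, can convert most of such a protein to a tidy aggregate band only some 25% above the monomer. It can land just over the predicted mass, while the glycosylated monomer runs under it because of atypical SDS binding. I'd write "glycoform" and "fragment" and be wrong twice. Untransfected cells would lack both bands, so they couldn't warn me.

I'll therefore pellet membranes at 100,000 g and extract overnight at 4°C in 1% dodecyl maltoside with protease inhibitors. After another spin, the supernatant gets reducing sample buffer and a night at room temperature. Beside it I'll load the same cells heated directly in SDS. Anything that strengthens there while lower bands weaken gets marked as probable aggregate, before I assign the rest.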